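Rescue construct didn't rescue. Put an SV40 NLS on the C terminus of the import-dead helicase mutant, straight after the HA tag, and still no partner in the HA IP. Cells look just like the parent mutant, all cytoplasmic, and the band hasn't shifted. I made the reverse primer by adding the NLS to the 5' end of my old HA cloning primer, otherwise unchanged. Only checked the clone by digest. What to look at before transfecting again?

Check the reverse primer for a stop codon. Your old HA primer probably included one, so the NLS would sit after it and never be translated. That fits the unchanged localization, though an NLS alone is too small to give a reliable band shift.

- If the stop is there, reorder with it moved after the NLS.
- If it isn't, check that the NLS was added as the reverse complement and in frame.
- Either way, sequence the plasmid before transfecting, since a digest can't usually distinguish it from the parent.

If the sequence is right, try a short linker with two NLS copies, or an N-terminal NLS. Confirm nuclear HA staining before repeating the IP.

Rescue won't prove the native motif only handles import, since the added NLS might replace it in binding. If it fits K(K/R)X(K/R), mutate only X in wild type and look for lost binding with nuclear staining intact.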